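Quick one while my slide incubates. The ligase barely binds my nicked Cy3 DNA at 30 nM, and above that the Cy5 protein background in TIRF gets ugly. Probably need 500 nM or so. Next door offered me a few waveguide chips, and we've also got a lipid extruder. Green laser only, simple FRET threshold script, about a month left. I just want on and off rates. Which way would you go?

I'd take the waveguide chips, especially if next door will share their passivation protocol. They handle 500 nM comfortably, and you can titrate protein to get the on rate. A 200 nm vesicle gives about 400 nM, but sizes vary, and without a red laser you can't easily count the ligases inside.

1. Check the optics first using Cy3 DNA alone. Waveguides need illumination through the glass side, normally in epi, so a prism TIRF setup may mean borrowing their microscope.

2. Passivate, typically with polyvinylphosphonic acid for aluminum walls and PEG/biotin-PEG silane for the floor. Start around 100 pM DNA and increase until a quarter or so of the wells light up, keeping those with one bleaching step.

3. Remove free Cy5 and test 500 nM ligase for sticking before loading DNA. An intact duplex makes a good control for nick specificity.

4. Keep the nick from being sealed, using a 3′ dideoxy end or omitting magnesium, though either can alter the rates. Check that you have a 5′ phosphate and adenylated enzyme, since nick recognition generally depends on both. Sealing or a missing phosphate could even explain today's poor binding.

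5. Record at about 100, 250, 500 and 1,000 nM, starting at 50 ms frames with oxygen scavenger and Trolox. Go from low to high on one chip to conserve them.

6. Subtract each well's background and bleed-through. Your script should do if the red baseline is flat, but stuck ligase can raise red without lowering green, even with only a green laser, giving false events. If red wanders, threshold A × (D − D0)² separately for each trace, where A is red, D is green and D0 is that trace's unbound green level. Sticking alone scores near zero. Exclude donor blinks and bleaching, and check that green falls when red rises in the scored events.

7. The off rate is the inverse mean bound time, and the on rate is the slope of inverse mean waiting time against concentration, corrected for labeling fraction. Repeat at half power to check for bleaching.

Give the chips ten days. If they fail, try unlabeled ligase in ordinary TIRF, watching for Cy3 brightening with the dye a few bases from the nick. And take long movies of today's slide, because rare events across hundreds of DNAs can give you both rates roughly.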